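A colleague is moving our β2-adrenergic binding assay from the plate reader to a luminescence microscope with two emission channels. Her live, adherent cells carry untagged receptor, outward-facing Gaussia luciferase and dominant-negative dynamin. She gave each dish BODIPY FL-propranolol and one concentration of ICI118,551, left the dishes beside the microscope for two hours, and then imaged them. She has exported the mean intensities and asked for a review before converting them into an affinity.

Repeat the experiment with the two-hour incubation on ice. Whether a camera or a plate reader collects it, bystander BRET reflects both occupancy and the amount of receptor at the surface. Her dynamin mutant prevents endocytosis but leaves the outward route open. At room temperature, small doses of ICI118,551 push the signal up before larger ones displace the tracer, so a sigmoid gives an untrustworthy affinity. Ice restores the ordinary shape. Extra receptor reaching the surface is an untested explanation, and the effect is documented only for this receptor and competitor.

The repeat should go as follows.

1. Transfect receptor, luciferase and dynamin plasmids at about 20:1:5, since sparse receptor may give no signal.
2. Add 300 nM tracer and the competitor dilutions in HEPES-buffered saline. Include tracer-only, tracer-free and saturating-competitor dishes.
3. Hold each dish on ice for two hours, staggering the starts so that none warms while awaiting the microscope.
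4. Add 5 µM native coelenterazine and image promptly without washing. Correct for camera background and divide 530 nm emission by 480 nm emission. The whole tracer signal is only about 0.01–0.03 BRET units, so check that short exposures can resolve it.
5. Subtract the tracer-free ratio and express each value relative to tracer alone. Look for a reproducible rise above 100% at low doses. Do not remove such points or mask them with a fixed plateau.
6. If the decline is monotonic, fit one site, expecting an IC50 of roughly 10 nM. Calculate Ki = IC50/(1 + [tracer]/Kd) with a Kd also measured on ice.
7. Confirm that longer incubation gives the same IC50, and report the temperature, because cold slows binding and can alter affinity.

Parallel room-temperature dishes will show how large the hump is in her cells. A rise that vanishes on ice suggests a cellular response. If it remains, she should test for optical interference in cells without transfected receptor.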